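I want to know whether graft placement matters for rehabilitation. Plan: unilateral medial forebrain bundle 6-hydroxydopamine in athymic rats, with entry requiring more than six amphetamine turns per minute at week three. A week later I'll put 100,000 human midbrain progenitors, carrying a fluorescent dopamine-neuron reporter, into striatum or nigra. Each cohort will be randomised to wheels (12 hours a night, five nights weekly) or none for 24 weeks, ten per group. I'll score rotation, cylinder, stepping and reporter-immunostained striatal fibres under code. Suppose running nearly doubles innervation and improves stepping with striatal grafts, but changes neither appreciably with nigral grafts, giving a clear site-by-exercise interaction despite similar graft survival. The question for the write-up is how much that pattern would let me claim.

The reporter is carried only by the grafted human cells, so reporter-stained striatal fibres come from the graft. A medial forebrain bundle lesion that passes this rotation threshold usually leaves very little of the host projection on that side.

Could running make the remaining host fibres sprout and mimic a graft effect? That would matter with tyrosine hydroxylase staining, which labels both sources, but host axons cannot add to a reporter count. For stepping, sprouting or a general training benefit should also appear in the nigral-graft runners, which have the same lesion, entry criterion and wheel access. They show no appreciable gain. Host recovery would have to occur selectively beside striatal grafts, from a badly depleted supply of axons, which is a much poorer explanation than the measured near-doubling of graft fibres.

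The pattern therefore supports the claim that, in this model, the benefit of exercise depends on graft placement. Running was randomised, scoring was blinded, and the interaction directly tests the difference between sites. Similar survival points to greater innervation from the surviving graft. The write-up can state that 24 weeks of voluntary running nearly doubled graft-derived dopaminergic innervation and improved stepping with striatal grafts, with no appreciable effect on either measure with nigral grafts. Rotation and cylinder results should be reported as they fall, and the added innervation presented as the likely basis of the better stepping.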